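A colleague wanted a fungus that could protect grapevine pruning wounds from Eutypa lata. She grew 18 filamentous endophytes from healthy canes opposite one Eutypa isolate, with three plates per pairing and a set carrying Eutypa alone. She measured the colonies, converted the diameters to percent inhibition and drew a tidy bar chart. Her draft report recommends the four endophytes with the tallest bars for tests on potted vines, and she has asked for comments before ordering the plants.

The measurements are careful, but the shortlist is premature because nobody has checked whether the Eutypa is alive. An endophyte can halt a colony without harming it, and another can let it expand and then destroy it. Any killers may therefore be sitting among the short bars. I recommend the following revision.

Repeat the pairings with at least two Eutypa isolates, keeping three plates each, as lethality can be specific to a strain. Retain the pathogen-only plates and add a non-antagonistic fungus. Since the candidates are filamentous, also pair Eutypa with itself. Sharing a dish with another mycelium can nearly halve a colony, so judge the bars against these controls.

While the lone colonies are still short of the edge, record their diameter C and the paired diameter T. Inhibition is 100 × (C − T)/C. Keep observing for about ten days or longer, noting faded mycelium as a possible sign of lysis.

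The essential addition is a subculture from every dish, however poor its inhibition. Cut Eutypa plugs of one size from a consistent position, avoiding the endophyte, and set them on fresh medium. When the pathogen-only plugs have grown out well, measure growth beyond each plug and calculate vitality as 100 × treated regrowth/control regrowth. A value near 100 shows full recovery, whereas zero points to killing. Compare replicates and confirm which fungus emerged. If it is the endophyte, flag the result, since ongoing suppression can pass for death.

Report inhibition and vitality separately for each isolate, because no combined score has been validated. Favour endophytes that abolish or greatly reduce regrowth of at least one isolate and beat the inhibition baseline on the others. Complete the list with remaining killers and the strongest reversible inhibitors.

Finally, identify the finalists and review their safety, since a fungus that overruns Eutypa may itself cause plant disease. Test both types on vines, preferably under natural infection. It remains unsettled whether killing gives better protection, and agar will miss anything that acts through the vine's defences.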